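**Background.** Substances that dissolve poorly may do less as more is added, sometimes because they collect into forms that cannot act.

A slowly disintegrating gel film loaded with nanoparticles of a sparingly soluble drug can release fewer milligrams when it holds more. The particles probably dissolve faster than the drug escapes, so that it precipitates within the gel.

Similarly, plant flavonols can stop staphylococci growing at moderate concentrations yet permit growth at higher ones, possibly through clumping. A screen confined to strong solutions then discards an active compound. In neither case does the highest loading reveal the greatest effect.

**Exercise.**

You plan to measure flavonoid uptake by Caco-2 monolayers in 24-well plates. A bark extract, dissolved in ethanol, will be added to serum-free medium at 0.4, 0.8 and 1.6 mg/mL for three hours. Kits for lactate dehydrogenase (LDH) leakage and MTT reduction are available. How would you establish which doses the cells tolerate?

**Solution.** Moving material from a good solvent into a poor one separates the amount added from the amount available. Like the drug in the film, harmful constituents may precipitate at high loading. Like the flavonols, they may act most strongly in an intermediate window. The microbiologist risks missing a benefit, whereas you risk missing injury and recording entry through broken membranes as uptake.

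Such an extract can produce a bell-shaped LDH curve, with damage at a quarter or an eighth of an apparently harmless dose. Precipitation is a plausible but unproven explanation. Test six twofold doses from 0.05 to 1.6 mg/mL together, at constant ethanol, for three hours. Check solubility by comparing the absorbance of cell-free mixtures at 370 nm before and after gentle centrifugation.

Calculate release as 100 × (treated − vehicle)/(full lysis − vehicle). Reading upward, accept only doses below the first that exceeds 10%, however healthy MTT looks. If 0.05 mg/mL fails, go lower.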